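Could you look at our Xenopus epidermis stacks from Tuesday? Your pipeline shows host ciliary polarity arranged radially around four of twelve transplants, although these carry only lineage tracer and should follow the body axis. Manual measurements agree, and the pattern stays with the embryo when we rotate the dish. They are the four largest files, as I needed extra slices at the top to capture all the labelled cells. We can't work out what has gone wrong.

My best bet from your description is that those four grafts integrated poorly and bulge, which would explain the extra slices, and that the radial pattern is real. Mechanical strain can orient planar polarity in Xenopus epidermis, so a graft that sits proud or heals under tension could realign its neighbours with only tracer in it. Your checks argue against a software or scan-direction error, but sloping tissue could still distort projected angles.

I haven't seen the stacks themselves, so here is what I'd check:

1. Reslice all twelve in XZ and compare graft height and diameter. Look for a mound, trapped deep cells or a puckered margin, and in surface view, a rosette or a smooth border ringed by elongated cells.
2. Remeasure polarity in the local plane of the surface. If the pattern disappears, it was projection. If it persists, especially in flat host tissue, the cells have reoriented.
3. Plot host cell elongation and polarity against distance from the graft. Elongation at the border would support strain, even if polarity changes reach further, since cells relay polarity to their neighbours. Radial polarity without any distortion would make a wound or graft signal worth considering.

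Next time, match graft and hole sizes, remove adherent deep tissue, heal under a coverslip fragment and photograph from the side, uncompressed. Make some deliberately oversized too, and include wound-only controls. Score integration before viewing polarity, and infer gene function only from flush, well-integrated grafts, since a bulge could mimic a knockdown effect. Analyse the rest separately and report their frequency per treatment.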